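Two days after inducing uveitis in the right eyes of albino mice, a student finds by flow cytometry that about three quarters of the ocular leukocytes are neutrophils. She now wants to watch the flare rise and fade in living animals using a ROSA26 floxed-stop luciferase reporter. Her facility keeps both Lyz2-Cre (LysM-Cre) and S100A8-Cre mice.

**Which driver should she choose?**

She should choose LysM-Cre, which gives contrast between eyes in living mice, although it labels myeloid cells generally.

**Why not match the driver to the dominant cell?**

Abundance does not guarantee visibility. S100A8-Cre can give a false negative, possibly because luminous skin obscures the eye.

**With evidence still limited, how can she verify her choice?**

She should pilot it in intact mice, calculating (right eye flux − left eye flux) / head fur flux each session to correct for shifting background. Values should exceed baseline and shams and mirror cytometry over time.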